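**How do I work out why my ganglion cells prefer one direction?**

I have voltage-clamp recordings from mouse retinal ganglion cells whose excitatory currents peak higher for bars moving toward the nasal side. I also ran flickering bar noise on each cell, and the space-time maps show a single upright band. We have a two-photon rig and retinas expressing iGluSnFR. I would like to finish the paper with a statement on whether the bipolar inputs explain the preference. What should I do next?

**Accepted answer**

Make your main experiment a map of each input in both space and time. A tilted postsynaptic map reveals a kinetic gradient, but inputs with identical kinetics can generate nearly as much selectivity through differences in size, orientation or surround. Every bar drives many overlapping inputs, so those differences can vanish in the summed current, even under perfect clamp.

1. Establish the cell's preferred direction and image glutamate across its dendrites. Use small regions, since merged terminals look falsely wide.
2. Show independent black or white bars, about 20 µm wide, perpendicular to the preferred axis. Pick an update interval of 20–200 ms from pilot responses, and continue until split-half estimates agree. Add other orientations to separate size from elongation.
3. Average each input's response after bar onset at each position in 20 ms bins. Read kinetics at the center, width at half maximum at the peak time, and surround strength, extent and timing from the flanks.
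4. Regress each property on position along the preferred axis, accounting for cell and mouse.
5. Present full-field flashes and moving bars, checking whether any inputs are themselves direction tuned. From entry to exit of preferred motion, a kinetic mechanism runs slow to fast. A size mechanism runs small to large, with matching flash kinetics but lengthening motion responses. An orientation mechanism turns long axes from perpendicular to parallel. Surround gradients can run either way.
6. Sum the fitted inputs to predict held-out motion at several speeds. Calculate ΣR(θ)cos(θ)/ΣR(θ), where R is peak response and θ is the angle from preferred. Equalize one property at a time and see how much selectivity goes.

The support for this comes from optimized feedforward models, so prevalence in tissue and detectability under imaging noise are unknown. Your held-out predictions are the check. Glutamate imaging also cannot exclude an inhibitory contribution.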